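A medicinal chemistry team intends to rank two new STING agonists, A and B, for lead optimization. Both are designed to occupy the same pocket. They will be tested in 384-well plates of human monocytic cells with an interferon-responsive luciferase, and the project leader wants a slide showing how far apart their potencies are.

**1. The natural first move is to divide the EC50s from one overnight plate. What does that miss?**

It misses whether the quotient holds at any other hour. Luciferase accumulates, and one agonist's EC50 can fall a hundredfold over a period in which another's only halves. Sharing a pocket does not guarantee matching behavior.

**2. What should the team run?**

It should run three independent experiments with readings at, say, 8 and 24 hours. The doses must reach both plateaus even if a midpoint moves a hundredfold. The team then computes EC50_B / EC50_A at each time and compares the logarithms, paired by experiment.

**3. Suppose A's lead grows. What follows?**

A slower start by A is a reasonable suspect, though longer-lived signaling could contribute as well. After adding a later reading to see whether the lead stabilizes, the team can try comparing STING phosphorylation over 0.5–6 hours at each compound's 24-hour EC80. A delay would not establish a different binding mode, since those doses may be far apart in concentration. The slide should show every ratio beside its readout time.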